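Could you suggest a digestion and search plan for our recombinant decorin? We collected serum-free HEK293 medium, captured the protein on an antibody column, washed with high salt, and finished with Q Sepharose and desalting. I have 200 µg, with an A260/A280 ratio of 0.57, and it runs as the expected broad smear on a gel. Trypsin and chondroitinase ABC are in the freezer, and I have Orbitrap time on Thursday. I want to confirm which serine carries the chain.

The standard digest and hexasaccharide search will suit this sample. They become unreliable when medium goes straight onto an anion exchanger, because nucleic acids elute with the proteoglycans and can inhibit chondroitinase enough to leave mainly octasaccharides. Your ratio of 0.57 is that of clean protein, as expected after antibody capture. Appreciable DNA or RNA would raise it, so a nuclease step has nothing useful to do.

1. Exchange about 20 µg into Tris-acetate buffer at pH 8.0 and incubate it with chondroitinase ABC overnight at 37 °C.
2. Run a little on a gel. The smear should collapse to the core protein.
3. Remove the released disaccharides by ultrafiltration, then reduce, alkylate, trypsinize and desalt.
4. Acquire stepped-energy HCD spectra. Search for 993.2809 Da on serine, along with the singly and doubly sulfated forms at 1073.2377 and 1153.1945 Da, allowing sialic acid at 291.0954 Da.
5. Inspect the matches for both sugar and peptide fragments. If the peptide contains several serines, use electron-transfer fragmentation to locate the attachment.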